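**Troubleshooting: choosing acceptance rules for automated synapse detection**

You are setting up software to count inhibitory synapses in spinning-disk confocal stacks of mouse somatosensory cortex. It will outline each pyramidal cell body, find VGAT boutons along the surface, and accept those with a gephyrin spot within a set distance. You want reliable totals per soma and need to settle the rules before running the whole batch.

**Problem:** The gephyrin filter rejects real synapses. Roughly a fifth to a third of inhibitory synapses on these somata, including parvalbumin inputs, have no detectable gephyrin.

**Check:** Experience varies from lab to lab, so test your own samples. Select boutons with GABA-A receptor α1 facing the soma, blind to gephyrin, then score it. Confirm at high resolution that the negatives are synapses.

**Fix:** If synapses are being lost, try a cell fill, parvalbumin, VGAT and α1. This confocal version still needs higher-resolution validation. Once it passes, run the batch with gephyrin recorded as a separate measurement.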